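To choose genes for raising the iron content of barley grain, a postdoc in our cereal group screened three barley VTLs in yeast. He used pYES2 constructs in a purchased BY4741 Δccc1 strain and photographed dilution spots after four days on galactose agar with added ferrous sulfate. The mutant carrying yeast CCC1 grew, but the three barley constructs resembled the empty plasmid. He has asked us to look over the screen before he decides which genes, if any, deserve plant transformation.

The natural response is to retransform and screen fresh colonies, then drop whichever genes fail again. That would leave a major source of false negatives untouched. Plant VTLs can improve iron tolerance in DY150, a W303 derivative, while doing nothing visible in BY4741, and every fresh colony would still be BY4741. His CCC1 control shows that the mutant can be rescued, but not that a weaker transporter could do it.

He should keep all three candidates and proceed as follows.

1. Obtain DY150 Δccc1 and the corresponding wild type. This matters more than any adjustment to the plates. A CCC1 deletion made in a different W303 strain is an acceptable substitute once validated.
2. Introduce each barley plasmid into the new mutant. In that same background, prepare wild type with empty pYES2, mutant with empty pYES2 and mutant with Arabidopsis VIT1. Add a VTL that is known to work if he can get one.
3. Match the culture densities, make fivefold serial dilutions, and spot them on synthetic galactose medium lacking uracil, both with and without 5 mM FeSO4.
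4. Inspect the controls first. Every strain should grow without the supplement, and iron should hold back the empty-plasmid mutant while the positive controls grow. Titrate the iron if that contrast is poor.
5. Judge the barley genes against the empty-plasmid mutant, without demanding wild-type growth.
6. For any that remain negative, try less iron, then check that the protein accumulates and where it goes.

Support for preferring DY150 is slim, and the mechanism is unknown. Plating his old strains beside the new ones will show whether background matters for these genes. Until then, the original screen cannot justify discarding any of them.

A rescue would support removal of iron from the yeast cytosol, leaving its destination, metal specificity and the protein's location in barley to be established. Continued failure would still leave a transport role in grain possible.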